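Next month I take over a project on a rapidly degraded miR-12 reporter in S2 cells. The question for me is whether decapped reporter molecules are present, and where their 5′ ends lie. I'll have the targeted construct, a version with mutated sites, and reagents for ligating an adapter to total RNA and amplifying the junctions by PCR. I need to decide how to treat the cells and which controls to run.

An unstable reporter and a hunt for decay intermediates make me wonder about actinomycin D. A brief shutoff before emetine matters when looking for ribosome-bound fragments on Northern blots of S2 gradients, where they are otherwise faint. My readout, though, is ligation and PCR on total RNA. That detects decapped reporter ends at steady state, so the ordinary procedure fits.

1. I'll grow cells with each construct side by side, extract total RNA directly, treat it with DNase and check that it is intact.

2. I'll join an RNA adapter to equal amounts of each sample with T4 RNA ligase. Decapping leaves a 5′ monophosphate that can be ligated, while capped messages cannot accept the adapter. I must leave out the phosphatase and cap-removal steps used for mapping capped ends, as they would select the wrong molecules.

3. I'll reverse-transcribe with a reporter-specific primer, then amplify with one primer in the adapter and another a little downstream of the transcription start. A nested round can improve specificity if needed.

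4. I'll carry along reactions without ligase, without reverse transcriptase and without template. An internal reporter amplicon will confirm that each sample yielded usable cDNA.

5. I'll run the products on a gel and sequence those that depend on ligase. Junctions at the transcription start are consistent with decapping. Ends farther in could reflect subsequent trimming or cleavage, so I won't assign their origin from position alone.

6. I'll repeat this with independent cultures and compare the end positions for the two constructs. Endpoint band brightness is a poor measure of abundance, so I'll report detection and location only.

Nothing here depends on making a weak gradient band visible. I'll harvest untreated cells with transcription running and go straight to the ligation.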